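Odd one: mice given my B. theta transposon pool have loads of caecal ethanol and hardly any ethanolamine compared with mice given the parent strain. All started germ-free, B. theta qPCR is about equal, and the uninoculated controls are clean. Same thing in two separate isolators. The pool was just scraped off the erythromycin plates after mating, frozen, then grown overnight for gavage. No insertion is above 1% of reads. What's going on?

Your pool almost certainly carries live E. coli donor. It tolerates the erythromycin used for Bacteroides selection, thrives in germ-free mice, consumes ethanolamine and makes ethanol. Your B. theta qPCR would miss it.

Plate the frozen pool and faeces from both groups aerobically on MacConkey or LB, adding diaminopimelic acid if the donor requires it. Expect overnight growth only from the pool and its recipients, and confirm by uidA PCR. If nothing grows, shotgun sequence caecal DNA for another contaminant.

To rescue the library, replate on erythromycin plus 200 µg/ml gentamicin, keeping at least ten colonies per mutant, and check purity and diversity before refreezing. Repeat the metabolite comparison in fresh mice and resterilised isolators, and treat the existing fitness scores as coming from a two-species community.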